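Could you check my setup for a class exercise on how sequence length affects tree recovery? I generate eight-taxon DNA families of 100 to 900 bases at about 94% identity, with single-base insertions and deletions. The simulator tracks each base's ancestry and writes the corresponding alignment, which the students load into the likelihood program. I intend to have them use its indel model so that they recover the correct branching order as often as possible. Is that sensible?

Yes, use the indel model. Its topological advantage can vanish, even at 94% identity, when an aligner such as ClustalW packs unrelated bases into one column and forces false histories on the model. Your students load the simulator's own alignment, so every column is homologous by construction. Your single-base events also suit a model that treats columns independently. Have them fit the files as supplied and count matches to the generating tree at each length. The gaps carry real signal here, and should improve recovery on average.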